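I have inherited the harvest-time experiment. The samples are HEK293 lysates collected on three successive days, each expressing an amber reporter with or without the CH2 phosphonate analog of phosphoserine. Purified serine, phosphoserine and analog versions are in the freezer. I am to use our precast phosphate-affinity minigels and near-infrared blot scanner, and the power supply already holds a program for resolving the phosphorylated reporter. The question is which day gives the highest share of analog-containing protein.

Protein carrying this analog can lag far behind both its phosphoserine and serine forms on a Phos-tag gel, although pKa reasoning would put it between them. It can therefore be resolved well before our saved program finishes. The remaining time could just blur it, and the scanner's background subtraction would then remove signal I need.

So my first job is to find an earlier stopping point. The usual starting conditions are 8% gel, 25 mA and 100–120 minutes, but little is known about how the spacing carries over between gel chemistries. I will try the three purified proteins on our cassettes and keep the earliest stop that leaves the analog tight and clearly apart. Overlap of serine and phosphoserine costs me nothing, since both count as protein without analog.

Then I will transfer each resolving gel untrimmed and box the high band, provided it lines up with the analog standard and requires analog feeding. Its intensity divided by the sum of the high and low bands gives each day's share. If it smears, I cut the time first.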